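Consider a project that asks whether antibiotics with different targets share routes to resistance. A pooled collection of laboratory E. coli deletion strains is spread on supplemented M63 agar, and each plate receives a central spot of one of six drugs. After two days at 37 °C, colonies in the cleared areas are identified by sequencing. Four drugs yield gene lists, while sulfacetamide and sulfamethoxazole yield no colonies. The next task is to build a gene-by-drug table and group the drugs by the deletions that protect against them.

The two sulfonamide columns must be entered as missing data until those screens have run for seven days. Mutants resistant to these drugs can remain partly inhibited inside the zone and become visible days after the lawn, although 48 hours generally serves for other classes. Entering zeros would group the sulfonamides together through a timing error and conceal any genes they share with the other drugs.

Complete the columns as follows.

1. Repeat both screens alongside parent-only plates, which show the background from spontaneous mutation or fading inhibition.
2. Photograph at 48 hours and score on day seven.
3. Sequence up to about 48 colonies per plate, accepting genes found in at least two separate colonies.
4. Mix each candidate 1:500 with its parent and repeat the week-long assay. Finding the mutant in three or four of four zone colonies confirms it.

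Only then should the drugs be grouped. The minimum wait is not established, but daily counts will show when the library's excess over the controls levels off. A column that remains blank means only that no resistance was detected under these conditions.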